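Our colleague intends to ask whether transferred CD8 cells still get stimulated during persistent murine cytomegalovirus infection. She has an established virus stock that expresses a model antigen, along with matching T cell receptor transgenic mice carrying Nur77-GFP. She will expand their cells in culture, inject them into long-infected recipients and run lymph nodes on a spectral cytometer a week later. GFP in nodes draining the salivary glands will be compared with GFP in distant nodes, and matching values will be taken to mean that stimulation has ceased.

The plan needs a second readout and a different control before a negative result can be believed. The warning comes from chronic Toxoplasma infection in mice. In one such model at least, expanded CD8 cells in nodes have much the same Nur77-GFP a week after transfer with or without their antigen, although full dilution of a division dye is four to six times as common with it. Nodes that do not drain the infected brain also contain about as large a share of fully diluted cells as nodes that do. Whether cytomegalovirus behaves this way is something she must test.

I recommend this sequence.

1. Infect time-matched groups with the antigen-expressing virus and the parental virus lacking that antigen. This gives a baseline for division in an infected host.
2. Label the expanded, congenically marked cells with CellTrace Violet. A starting recipe, borrowed from the parasite work, is 10 μM for 20 minutes at 37 °C, followed by 4 to 5 million cells intravenously. Transfer there is at 5–6 weeks, which she should adapt to her virus.
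3. Pilot a few mice from each infection, reading dye and GFP together on day seven. Alongside them, run donor cells stimulated with antigen in culture, so that a faulty reporter can be ruled out.
4. Keep GFP for that time point if it distinguishes the two infections. Otherwise, drop it from the decision.
5. In the main experiment, calculate fully diluted donor cells as a fraction of all donor cells. Compare each node type with its counterpart in parental-infected mice, without assuming that distant nodes are negative.

A clear excess of dilution would show recognition somewhere in the animal, though it would not place it in the salivary glands or their nodes. She should add the parental group and run the pilot before committing the full cohort.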